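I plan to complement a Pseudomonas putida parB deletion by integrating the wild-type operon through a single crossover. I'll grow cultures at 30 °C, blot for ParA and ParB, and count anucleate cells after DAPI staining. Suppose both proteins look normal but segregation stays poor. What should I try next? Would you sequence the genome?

Before sequencing, notice that your only evidence of repair would be that the components are present. Presence flatters a system whenever working requires something more. In ageing mutant flies, nerve branches on flight muscles can stay long, or even grow, while their synapses deteriorate.

Your bands could be as uninformative as those branches, and send you hunting a second mutation that doesn't exist. In P. aeruginosa, a parB integrant can have apparently normal amounts of both proteins and still segregate and move badly. That rests on thin evidence and is unexplained, so for P. putida it is only a suspicion.

Settle it by restoring the native locus. Put sacB in the vector now, select the second crossover, and verify by PCR and sequencing that only the wild-type arrangement remains. Count at least 5,000 revertant cells, alongside wild type, mutant and integrant matched for medium and growth phase. Recovery would map the defect to the replaced region. Sequence the genome if the verified revertant stays defective.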